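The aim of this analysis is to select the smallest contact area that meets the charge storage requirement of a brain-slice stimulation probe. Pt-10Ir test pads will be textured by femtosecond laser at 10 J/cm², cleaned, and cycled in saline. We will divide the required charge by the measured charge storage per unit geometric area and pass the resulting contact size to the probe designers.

Sizing will use pads cleaned with CO₂ snow. The customary minute of ethanol sonication breaks off texture fragments up to about 10 µm long without spoiling the textured appearance, and generally leaves less charge storage, which would push us toward needlessly large contacts. Snow removes smaller fragments, up to about 4 µm, and gives similar short-term shape stability. We will therefore lase in segments, spray each completed segment at about 30° to the stage, calculate the area from those pads, and specify identical cleaning for the finished probes.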